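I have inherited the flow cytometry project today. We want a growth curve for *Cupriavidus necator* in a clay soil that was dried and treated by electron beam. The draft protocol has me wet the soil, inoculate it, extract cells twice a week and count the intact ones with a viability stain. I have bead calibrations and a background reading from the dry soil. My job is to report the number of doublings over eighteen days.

My stain will count intact bacteria whatever their species. Calling them all *Cupriavidus* assumes that the beam killed everything, and I cannot assume that even at 50 kGy. Dry soil can shelter *Deinococcus*, which may regrow on nutrients from dead cells once wetted. The dry background reading would miss that entirely. I have no good figure for how likely this is, so I need to look.

First, I will incubate wetted portions and plate them on several dates, keeping the plates for at least a week. Plating can reveal numbers that would be lost in the cytometer's debris signal.

If anything grows, I will autoclave all the soil in its final bottles within a few days of starting and test again. I will try one cycle of 20 minutes at 123°C, with 50 g of moist soil per 500 mL bottle. Every bottle gets it, since heat alters the chemistry. Simply subtracting survivors would leave their competition with my strain uncorrected.

The most important addition is a set of replicate uninoculated bottles, wetted, incubated and extracted exactly like the rest. I will run and plate them on every sampling day through the last, recording both detection limits.

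I will inoculate with washed cells, measure day-zero recovery and extend the run if the curve has not flattened. I also need identity, so I will check each colony type by strain-specific PCR. Because colony proportions need not match cell proportions, a mixture would require a strain-specific label in the cytometer or a repeat in clean soil.

Then net doublings are log2(fN/N0), where N is total intact cells, f is the fraction that is my strain and N0 is its starting count, with counts per gram of dry soil. Clean controls and confirmed identity would let me use the totals directly. Unchecked totals give me only a ceiling.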